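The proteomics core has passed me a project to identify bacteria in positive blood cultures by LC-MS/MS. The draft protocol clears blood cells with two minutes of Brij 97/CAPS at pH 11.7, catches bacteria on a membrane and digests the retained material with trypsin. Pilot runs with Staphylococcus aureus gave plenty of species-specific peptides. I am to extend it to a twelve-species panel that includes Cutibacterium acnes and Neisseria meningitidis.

The membrane worries me more than the spectrometer. In MALDI-TOF work, this same preparation can abolish identification of C. acnes and often defeats it for N. meningitidis. The reported explanation is that they lyse and pass into the filtrate. If so, my digest loses that protein too, and harder extraction will not bring it back. S. aureus and C. acnes both have thick walls, so the pilot cannot vouch even for the Gram-positives.

That explanation is poorly documented, results conflict between laboratories, and my instrument may cope with less material. I need to measure tolerance for all twelve.

1. I will analyse colonies of each species to establish that the search database recognises them, leaving live meningococci to the clinical containment bench.

2. We will grow each in bottles with blood, including Escherichia coli as a positive control.

3. Each 1 mL of broth gets 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS at pH 11.7, twenty pipette strokes and two minutes at room temperature. I will filter, wash three times and digest duplicate preparations.

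4. For any species that repeatedly fails, I will halve a blood-free suspension, expose one half to buffer and the other to saline, then filter and analyse both. This is the decisive comparison. Relative recovery equals the retained cell count with buffer divided by that with saline. I will use a microscope, because an intact dead cell still supplies protein.

5. If the buffer half alone fails, I will validate milder lysis or detergent-free differential centrifugation, without trying longer incubation. Erratic failures would instead make me check biomass transfer, and abundant haemoglobin would point to poor washing.

6. I will tabulate agreement with subculture for each species and keep the plates to catch mixtures.

Until it passes, C. acnes gets identified from colonies grown anaerobically from untreated broth.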